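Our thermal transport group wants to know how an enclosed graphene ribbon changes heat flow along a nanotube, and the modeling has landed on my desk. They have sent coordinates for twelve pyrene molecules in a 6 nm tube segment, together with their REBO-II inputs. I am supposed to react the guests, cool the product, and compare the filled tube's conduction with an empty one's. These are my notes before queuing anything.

I should grow the ribbon with a C–H bond of about 3.8 eV, and confirm that it is flat and hydrogen-capped before calculating any heat flow. The stock 4.53 eV bond holds hydrogen too tightly for fusion, and exceeding 3000 K endangers the host. Yet going much under 3.7 eV bares the edges and encourages cages or an inner tube, whose vibrations and wall contact would answer a different question.

My only edit will be to β in the C–H term B·exp(−βr), which goes from 1.4344 to 1.54 Å⁻¹. All hydrogen remains available for rebinding. If their files already contain edits, I'll calculate the C–H well depth from V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr). Even B at 80% of normal means only about 3.2 eV.

Their 192 guest carbons are close to the desired 33 per nanometer. I'll make sure the host is a flexible, periodic (18,0) tube, with wall–guest carbon Lennard-Jones parameters of ε = 0.00284 eV and σ = 3.4 Å. The schedule is NVT with 0.1 fs steps and 0.01 ps damping, a 100 K/ps ramp, 1 ns at 3000 K, and a final minimization.

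Because a shift of 0.01 can matter, I'll queue all eight values from 1.50 to 1.57. The winner must combine abundant hexagons with a small mean distance of guest atoms from their fitted plane, ideally 0.6–0.8 Å. I'll also view it and look for roughly 50–60 carbon-bound hydrogens. Persistent hydrogen-rich fragments mean β is too small, while bare, rolled carbon means it is too large. If I'm stuck, a hydrogen-free control that forms fused rings will implicate the C–H chemistry.

These settings rest on cells half this long, with packing dependence unchecked, so I'll repeat from several arrangements. A new width, loading, temperature or hold time needs a fresh scan.

Then I can restore the standard parameters for transport. My report will explain that this tuned, catalyst-free preparation establishes nothing about actual kinetics, pathways or whether ribbons beat inner tubes.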